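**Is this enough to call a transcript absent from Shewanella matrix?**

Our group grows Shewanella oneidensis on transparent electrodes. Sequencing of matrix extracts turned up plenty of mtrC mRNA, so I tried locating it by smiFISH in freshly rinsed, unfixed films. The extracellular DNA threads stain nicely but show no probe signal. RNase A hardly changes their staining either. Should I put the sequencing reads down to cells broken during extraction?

That conclusion could discard real matrix RNA, because both tests can fail for the same reason. RNA complexed with DNA can escape probes and resist RNase A. In Pseudomonas aeruginosa, lightly digesting the threads makes it detectable, typically at 0.05–0.1 mg/mL DNase I. The evidence extends to only a few transcripts in that species, so Shewanella needs its own dose series.

1. Gently rinse several mature films, leaving them unfixed and unpermeabilised.
2. Incubate each for 30 minutes at 37°C with 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I. Dilute it in CaCl2-supplemented 100 mM Tris, pH 7.5, with 25 mM MgCl2.
3. Give one rinse with nuclease-free water, followed by 15 minutes at 22°C in freshly made 40% formamide in 1× SSC.
4. Hybridise in 100 µL of mix containing probes pre-annealed to fluorescent FLAPs, sealed against evaporation and light, at 37°C overnight.
5. Wash carefully, apply 2 µM TOTO-1 for 15 minutes and image, scaling the display to the threads instead of dead cells.
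6. Score thread continuity, probe intensity and the thresholded Manders coefficient, which is the fraction of total probe intensity falling on DNA-positive pixels.
7. Select the least enzyme that produces distinct signal on unbroken threads, using the untreated film to judge damage. Excess enzyme destroys what you want to locate.
8. Apply that same treatment to scrambled, FLAP-only and mtrC knockout controls, as undigested ones would be empty anyway. Add sense probes to test for DNA binding, and check that an abundant cellular RNA such as ssrA stays with the cells.

If mtrC appears with digestion while the negative controls stay dark, it was masked. If it never appears, report it as undetected under these conditions. Be wary of confirming a positive with DNase I followed by RNase H, since that combination can dissolve the matrix and remove signal simply by removing the threads.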